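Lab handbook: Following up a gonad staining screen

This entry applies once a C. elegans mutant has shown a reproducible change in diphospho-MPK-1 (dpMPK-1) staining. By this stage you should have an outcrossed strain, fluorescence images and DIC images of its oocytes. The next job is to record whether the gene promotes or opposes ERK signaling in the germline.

Staining arises from the local balance of phosphorylation and dephosphorylation, which feedback can shift without increasing output. Brightness therefore cannot classify a gene: rskn-1 mutants gain loop signal while behaving genetically as though signaling were reduced.

1. Prelabel genotypes with different marker antibodies, stain them together and image one slide at wild-type exposure. This limits technical differences.
2. Record early pachytene, midpachytene, loop and proximal oocytes individually, because Ras-driven small oocytes are attributed to premature activation in the first region.
3. Build doubles with activated let-60 and weak mpk-1. This is the deciding step. Losing a positive factor should relieve the former's small oocytes and aggravate the latter's large ones, as rskn-1 loss does. Losing an inhibitor should do the opposite.
4. Examine every genotype at 20 and 25 °C, since even nulls can vary with temperature.
5. Check HTP-1 phosphorylation and look for pachytene nuclei beyond the loop. Less phosphorylation and lingering nuclei support reduced output.
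6. Put lip-1 controls through these steps too, because the direction of their germline change is disputed.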